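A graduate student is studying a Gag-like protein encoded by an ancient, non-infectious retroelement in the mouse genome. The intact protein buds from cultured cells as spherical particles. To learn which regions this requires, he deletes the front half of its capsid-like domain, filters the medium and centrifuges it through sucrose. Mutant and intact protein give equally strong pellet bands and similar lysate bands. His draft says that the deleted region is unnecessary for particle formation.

**1. What do his bands establish?**

Relative release, 100 × (mutant pellet/lysate) / (intact pellet/lysate), is near 100%. That shows only that the mutant leaves cells in pelletable form. Protein that fails to assemble could give the same result, for instance by riding on shed vesicles.

**2. What must he do before keeping his sentence?**

He must look for particles by thin-section electron microscopy. He should fix mutant, intact and empty-vector cultures at harvest, near 48 hours, and survey the plasma membrane, cell interior and extracellular space across independent transfections. Spherical buds and free particles would support him. If he sees none, he should also image the pellet for scarce or misshapen ones. Evidence for misleading bands is limited and concerns HIV-1 Gag, so he cannot predict the outcome.

**3. Suppose he finds only dense membrane patches and debris. What follows?**

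His conclusion reverses: the region is needed for recognizable particles in this system. It need not make essential assembly contacts, because removing it could have misfolded the remainder.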